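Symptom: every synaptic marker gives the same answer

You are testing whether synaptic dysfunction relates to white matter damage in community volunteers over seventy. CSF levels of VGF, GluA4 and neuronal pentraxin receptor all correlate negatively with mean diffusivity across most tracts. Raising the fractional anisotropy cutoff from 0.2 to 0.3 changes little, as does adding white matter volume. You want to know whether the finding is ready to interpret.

Possible cause: Large ventricles may be diluting all three markers while adding fast-diffusing CSF to white matter voxels. Both of your checks can miss this.

Action: Residualize total ventricular volume on intracranial volume, standardize it, and enter it into each marker's model, tract by tract, without changing the sample. Calculate 1 − (new coefficient / original coefficient) and inspect both confidence intervals.

Interpretation: Values near zero indicate independence from ventricular size for that marker and tract only. Large values mean the association cannot be disentangled from enlargement. They do not prove artifact, because adjustment can also remove real neurodegeneration.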